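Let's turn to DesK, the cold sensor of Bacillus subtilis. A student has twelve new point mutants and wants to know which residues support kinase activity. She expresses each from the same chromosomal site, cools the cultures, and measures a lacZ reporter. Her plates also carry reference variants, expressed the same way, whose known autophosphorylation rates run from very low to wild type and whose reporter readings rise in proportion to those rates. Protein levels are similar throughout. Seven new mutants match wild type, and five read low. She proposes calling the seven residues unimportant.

When would we object to that? We would object if a little kinase activity might be enough to turn the reporter fully on. A weak enzyme and a healthy one would then give the same reading, and neither a Western blot nor more cultures could tell them apart. She would have to purify the normal-looking mutants and measure autophosphorylation.

But look at what else is on her plates. She has variants of known activity, in the same expression system, and their output follows that activity all the way up to wild type. Weak kinases read as weak in this strain. There is no plateau in the relevant range where a large defect could hide, so she can go ahead with the reporter.

Here is how she finishes. First, she normalizes each reading to culture density and subtracts the value from a strain without the kinase. Second, she divides each corrected mutant value by the corrected wild-type value from the same run. Third, she combines independent cultures to get a mean and a confidence interval. Fourth, she chooses a cutoff outside wild-type variation. Half of wild type will do, though there is nothing special about that number, and her references show which reading corresponds to it.

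Then she makes the calls. If the intervals for the seven lie above the cutoff, those residues are unimportant under her conditions, just as she proposed. Any interval straddling the line leaves that mutant undecided. Among the five low mutants, those clearly below the line identify residues needed for normal signaling, since the protein is present. Finding out exactly which step they disrupt would be a separate question.

Finally, she shows the reference variants in the same figure, so readers can see why the interpretation holds. She has no need to purify the seven proteins.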